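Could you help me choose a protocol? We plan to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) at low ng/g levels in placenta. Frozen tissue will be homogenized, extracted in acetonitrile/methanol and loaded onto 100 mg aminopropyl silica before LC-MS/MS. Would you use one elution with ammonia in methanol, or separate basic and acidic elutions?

Consider how much tissue material each route passes to the instrument. A purification can recover nearly all of its target and still deliver enough other matter to blunt detection. Column-purified DNA from sheep noses, for instance, can inhibit PCR so badly that a bacterium is found only after dilution.

Your cartridge could be just as permissive. With meconium, methanolic ammonia releases substantial interference. For placenta that is only a suspicion, but the cost would be low exposures reported as none.

I'd take separate elutions and borrow the meconium conditions, at 1 mL per step. There, 5:95 ammonium hydroxide (25%)/acetonitrile elutes EtS without EtG or impurities, so don't substitute methanol. A subsequent wash with 1% formic acid in methanol removes impurities, and after a methanol rinse and drying, 3% acid elutes EtG. Evaporate the two eluates separately.

Before committing specimens, run spiked placenta and assay every fraction. The 1% wash should contain no EtG. If it contains some, reduce its strength or volume.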